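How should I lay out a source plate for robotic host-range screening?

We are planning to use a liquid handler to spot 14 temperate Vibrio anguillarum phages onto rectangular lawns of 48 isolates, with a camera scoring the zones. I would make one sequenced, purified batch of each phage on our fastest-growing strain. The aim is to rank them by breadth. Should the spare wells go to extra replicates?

Spend them first on the same phages grown on another strain. In this group, changing the propagation host can widen the spot range severalfold, although some stocks remain narrow. Extra replicates only measure one batch more precisely, whether a robot or a person does the spotting. Sequence-identical, CsCl-purified stocks can still disagree, even when their hosts carry the same annotated restriction-modification systems.

1. Plaque-purify each phage and amplify it on at least two permissive strains. You will have at least 28 stocks, each needing its own identifier.
2. Titre them and dilute all to a common value between 10^8 and 10^9 PFU/mL.
3. Add serial dilutions of each stock and an uninfected lysate of each host, using more source plates as needed.
4. Pour triplicate lawns. Use 0.3 mL of culture per 4 mL of 0.4% marine broth top agar, scaled to your plate area.
5. Dispense 10 μL spots, spaced so that they cannot merge. Have the images classified as clear, turbid or absent, and check that the camera catches faint zones.
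6. Call a zone inhibition unless it resolves into plaques on dilution. Where uninfected lysate also makes a zone, that spot alone is no evidence of phage activity.
7. Where paired stocks disagree, sequence both to look for mutations or contaminating phages.
8. Exclude soluble inhibitors by purifying those pairs on a 1.3–1.6 g/mL CsCl gradient at 100,000 × g and 4 °C for 24 hours. Readjust to 10^9 PFU/mL and spot again.
9. Pass each of those stocks through the opposite host to find out whether its profile switches.

The size of the shift may vary with the two hosts you pick, so name them in your results. Lay out the run for 28 stocks and their controls, and rank the stocks individually.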